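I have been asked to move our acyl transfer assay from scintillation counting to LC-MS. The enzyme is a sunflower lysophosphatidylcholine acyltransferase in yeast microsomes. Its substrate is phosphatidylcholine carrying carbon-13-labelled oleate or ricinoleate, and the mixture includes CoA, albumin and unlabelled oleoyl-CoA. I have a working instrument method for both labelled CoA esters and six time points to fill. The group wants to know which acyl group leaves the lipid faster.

The usual approach would be to compare the slopes of the two acyl-CoA peaks, but those show only what survives. Yeast thioesterases cleave ricinoleoyl-CoA about five times as fast as oleoyl-CoA. Albumin protects the oleoyl ester and does little for the other, and my unlabelled pool will not stop the loss. However sensitive the instrument, I could rank the substrates backwards, because almost all the released ricinoleate will be free acid.

I therefore need a second measurement at every time point. I will extract with acetic acid and chloroform/methanol, quantify labelled free acids in the chloroform, and recover acyl-CoA from the aqueous phase together with the precipitated albumin. Each analyte needs its own calibration so that I can add amounts in moles.

For each chain, transfer equals labelled acyl-CoA plus labelled free acid, minus the empty-vector total. I will compare the slopes of those sums.

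Phospholipases could also supply free acid, so parallel tubes get dithionitrobenzoic acid in excess over thiols to scavenge CoA. Both products should fall to traces if release depends on CoA.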